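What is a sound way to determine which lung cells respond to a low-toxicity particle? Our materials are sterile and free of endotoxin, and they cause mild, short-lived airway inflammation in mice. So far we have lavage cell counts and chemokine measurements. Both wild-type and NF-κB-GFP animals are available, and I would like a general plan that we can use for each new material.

Most people would first stain reporter lungs for GFP, with LPS as a positive control. After mild particles, however, every cell type may look negative while inflammation is under way and the control shines. How widely this happens is not well established, so let qPCR of purified populations decide, and compare staining alongside if you wish.

For each material, use a whole-lung time course to find peak transcription. Then expose wild-type mice to particles, vehicle or LPS, allowing a minimum of four independent isolations per group. Purify type II epithelium and lavage macrophages, removing recruited neutrophils and including earlier macrophage samples.

Measure the chemokine genes Cxcl1, Cxcl2 and Cxcl5 together with Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Normalise each Ct by subtracting the average for Actb and Hprt. Within each population, fold change equals 2^(vehicle ΔCt − treated ΔCt).

Look for repeatable increases across several genes, without demanding reporter confirmation. High resting expression and ingested particles do not count. To attribute the response to NF-κB itself, add direct evidence, such as DNA binding in that fraction.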